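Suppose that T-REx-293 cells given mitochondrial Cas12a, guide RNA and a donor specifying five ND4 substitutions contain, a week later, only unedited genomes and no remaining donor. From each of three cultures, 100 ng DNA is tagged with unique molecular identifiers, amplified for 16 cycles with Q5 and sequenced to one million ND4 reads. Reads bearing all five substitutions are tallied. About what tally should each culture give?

Amplicon sequencing reports the templates present in the tube, plus any errors introduced while copying and reading them. A read can carry all five substitutions if it comes from an edited genome, if leftover donor serves as a template or primer during PCR, or if errors happen to recreate the design. These cultures contain neither edited genomes nor donor, which leaves error.

Could error supply a few matches in a million reads? Q5 makes roughly one mistake per million bases per doubling, so 16 cycles contribute on the order of 10⁻⁵ errors per position. Sequencing contributes more, and a generous rough allowance for one particular wrong base at one particular position is 10⁻³. A single designed substitution could therefore appear in hundreds of raw reads. Five independent errors in the same read, however, have a probability of about 10⁻¹⁵, giving about 10⁻⁹ matching reads per million. Errors do cluster in poor reads, but even if every read had a 1% chance of the designed change at each site, the expected tally would be only 0.0001. Building consensus sequences from reads that share a molecular identifier lowers it further. Chance errors are far too rare to affect this count.

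**Each of the three cultures should give zero reads bearing all five substitutions.** Nearly all reads will be wild type at those sites, with a scattering that match at just one.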